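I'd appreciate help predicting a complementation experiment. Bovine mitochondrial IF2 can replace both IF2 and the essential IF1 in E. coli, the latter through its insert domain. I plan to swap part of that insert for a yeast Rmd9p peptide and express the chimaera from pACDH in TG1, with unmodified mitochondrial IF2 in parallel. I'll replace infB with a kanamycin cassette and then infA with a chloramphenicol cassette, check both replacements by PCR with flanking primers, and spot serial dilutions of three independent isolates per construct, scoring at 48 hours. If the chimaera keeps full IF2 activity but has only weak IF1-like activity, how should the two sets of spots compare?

Your spots report how many cells form colonies and how fast those grow, whatever supplies their IF1 function. Because infA is essential, selecting its replacement can enrich cells that retain a duplicate, and these could grow well even with an inactive chimaera. However, spontaneous duplications usually span many kilobases, whereas infA is only about 220 base pairs. A second copy would almost always retain both flanking primer sites and give a short, readily amplified wild-type band beside the cassette band. Escaping your PCR would require a much rarer rearrangement that loses a primer site but preserves expression. That is unlikely to explain three independent isolates showing only the replacement band.

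The other consideration is whether a real defect could be hidden. Plasmid expression may partly compensate for weak activity, and by 48 hours slower cells can catch up in the dense spots. But the insert acts within the IF2 molecule already on the ribosome, so extra copies need not repair inefficient initiation there. The dilute spots also reveal individual colony size, which should still expose a substantial growth difference. With no IF1-like activity at all, you would expect to recover the infB replacement but no clean double knockout.

I would expect the chimaera's double knockouts to be viable but to grow more poorly than those carrying unmodified mitochondrial IF2, with thinner spots, smaller colonies and probably visible growth ending earlier in the dilution series. The contrast should be clearest at the dilute end, and the double knockouts may also take longer to recover. With only infB replaced, the two constructs should support similar growth, because native IF1 is still present. Spotting those intermediates alongside would tie the defect to the chimaera's IF1-like function.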